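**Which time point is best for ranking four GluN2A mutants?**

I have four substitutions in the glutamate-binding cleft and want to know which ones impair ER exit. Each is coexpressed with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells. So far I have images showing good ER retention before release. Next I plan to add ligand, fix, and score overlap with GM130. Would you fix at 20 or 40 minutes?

**Best answer:** Fix at 60 minutes and stain the surface instead. Wild-type GluN1/GluN2A gets there within an hour without detectably collecting in the GM130 compartment. Expect flat overlap at both of your times, which would make healthy and retained receptors look alike.

Transfect tagged GluN1-1a and untagged GluN2A at 1:2. About 24 hours later, give 1 µM ligand for an hour, leaving untreated wells for every construct. Fix for seven minutes in 4% paraformaldehyde, apply anti-mNeonGreen and a far-red secondary without detergent, and refix.

Score each whole cell as background-subtracted surface signal divided by native mNeonGreen, normalized to released wild type. Aim for at least 50 cells per condition across independent transfections, and analyze log values with variant and ligand as factors. A moderate defect costs about a third of the signal. Use antibody uptake if faster internalization could explain a loss.

Evidence for the flat curve is limited and labs disagree, so check wild type with both readouts. Include GluN1/GluN3A, which should show Golgi enrichment at 30 minutes.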